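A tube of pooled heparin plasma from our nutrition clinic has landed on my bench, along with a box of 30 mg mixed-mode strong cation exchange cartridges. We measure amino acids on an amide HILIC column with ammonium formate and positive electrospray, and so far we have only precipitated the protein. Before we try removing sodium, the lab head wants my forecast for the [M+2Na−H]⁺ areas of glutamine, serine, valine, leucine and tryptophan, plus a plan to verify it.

Forecasting five decreases would ignore half of what sodium does. It supplies adducts, but its broad band also suppresses ionization. My working model is adduct area ∝ recovery × ionization efficiency × adduct fraction. After more than 90% removal, efficiency may rebound enough to outweigh the smaller fraction.

If glutamine and serine elute after sodium, I expect their adduct areas to rise. Leucine and tryptophan, being early and less polar, should fall, and valine may barely move. This rests on little evidence, with polarity and retention entangled, so I will measure the sizes myself.

1. I will locate sodium in our existing files at m/z 226.95, its formate cluster, and confirm the elution order.
2. I will precipitate 100 µL of plasma with 300 µL of cold acetonitrile, load the supernatant onto a conditioned cartridge and save the flow-through.
3. I will elute with 500 µL of methanol and then 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would bring the sodium off too.
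4. I will pool the three fractions, dry them and redissolve in 100 µL of 90% acetonitrile. Alongside, I will prepare matched precipitated-only extracts and an extraction blank to reveal plasticizers.
5. I will confirm that the cluster has dropped, then compare absolute areas for adducts and protonated ions separately.
6. I will infuse labelled analytes after the column during injections of both extracts and solvent. Plotting 100 × (extract signal / blank signal) − 100 for each ion will show whether suppression eases at each retention time.
7. I will spike eight levels and require at least five within ±15% of nominal, because adduct responses can saturate.

I must also warn the lab head that the cartridge can retain nearly all the choline and thiamine, and some arginine.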